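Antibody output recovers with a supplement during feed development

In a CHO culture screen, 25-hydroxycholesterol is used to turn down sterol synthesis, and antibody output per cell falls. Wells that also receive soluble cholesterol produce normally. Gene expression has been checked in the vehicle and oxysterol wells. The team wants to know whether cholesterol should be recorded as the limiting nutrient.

Test the supplemented wells first. Cholesterol may have reactivated the SREBP-2 programme, an effect that needs checking in each cell type and formulation.

Quantify Ldlr, Hmgcs1, Fdft1 and Dhcr7 in matched vehicle, oxysterol-only, cholesterol-only and dual-treated cultures. Compute 2^(−ΔCt), with ΔCt as target minus reference, and scale each run's vehicle to one.

Continued repression despite normal output suggests that cholesterol bypasses the block. If expression also normalises, leave the limiting nutrient unassigned, because restored production of intermediates or neutralisation of the oxysterol would explain the recovery equally well.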